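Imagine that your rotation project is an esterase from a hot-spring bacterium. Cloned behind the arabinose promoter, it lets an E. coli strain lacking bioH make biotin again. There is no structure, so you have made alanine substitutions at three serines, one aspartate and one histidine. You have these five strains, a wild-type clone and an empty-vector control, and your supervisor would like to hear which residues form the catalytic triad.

You will be tempted to add arabinose and see who dies. But ask how much work this enzyme has to do. A cell gets by on a few hundred molecules of biotin, and induction gives you something like fifty times more enzyme. Even a protein missing its catalytic serine may then do enough, and you would cross off the very residue you were hunting.

So the plate that decides has no arabinose in it. Start with M9 agar, 0.2% glycerol, 0.05% vitamin-free Casamino acids and your antibiotic. On glycerol, the promoter leaks a little. Divide the agar three ways. The first portion gets avidin at 0.1 units per milliliter to mop up stray biotin. The second gets that avidin and 0.02% arabinose. The third gets biotin and no avidin, to show that your strains are alive. Streak all seven on each.

Look at the controls on the first plate. If the wild type thrives and the vector fails, score there. If the wild type needs help, raise arabinose from zero and stop at the first level that works.

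Now, what about a serine mutant that grows only when induced? It is badly crippled, and that fits loss of the nucleophile. A mutant failing on both biotin-free plates is a candidate too. One matching the wild type uninduced probably has its triad intact. Should all five grow uninduced, turn expression down with glucose or a lower-copy vector, and check the wild type again.

The evidence for rescue without a nucleophile is thin, and the chemistry is unexplained, so let your second plate tell you whether your enzyme does it. Remember also that unstable proteins mimic these patterns. Purify your candidates and assay them beside the wild type from 3 to 100 nanomolar, because excess enzyme can fool you in a tube as well.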